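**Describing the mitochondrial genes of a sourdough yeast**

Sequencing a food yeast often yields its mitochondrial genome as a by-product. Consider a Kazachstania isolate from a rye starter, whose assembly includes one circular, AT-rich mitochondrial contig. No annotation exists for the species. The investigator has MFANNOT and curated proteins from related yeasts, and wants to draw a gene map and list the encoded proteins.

The customary choice for a relative of Saccharomyces is translation table 3, but this causes MFANNOT to misplace many 5′ ends. The table reads AUA as methionine, and the program accepts it as an initiator, although such initiation is not established in yeast mitochondria. Chance upstream AUA triplets therefore lengthen genes without disturbing their frames.

Treat finding genes and translating them as separate operations. First obtain coordinates with `-g 4`, which recognizes the same stop codons. Then infer the organism's real code with Codetta or from conserved alignment positions. Join the exons and translate with table 3 if CUN encodes threonine, or keep the table 4 proteins if it encodes leucine. Many yeasts reassign CUN while apparently retaining isoleucine at AUA, and a custom table suits these better. Inference is weak for rare codons, so examine the positions supporting each assignment.

Finish by confirming that core genes start at AUG and that their N-termini align with curated homologs. Some Kazachstania also have genuine +1 frameshifts, which must be annotated by hand.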